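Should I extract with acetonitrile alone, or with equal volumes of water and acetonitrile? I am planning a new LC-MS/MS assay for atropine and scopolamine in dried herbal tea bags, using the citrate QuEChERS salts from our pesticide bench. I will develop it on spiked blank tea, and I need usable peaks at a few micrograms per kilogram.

Start with acetonitrile alone. Wetting is customary for pesticides, but with tropane alkaloids spiked into dried herbal tea, the equal-volume citrate extraction gives smaller peaks. Half an hour of shaking won't make up the difference.

Copy this green tea procedure in full before adjusting it. Vortex 2.5 g with 20 mL of acetonitrile for 1 minute, then shake for 30 minutes. Add 1 g of magnesium sulfate, 0.25 g of sodium chloride, 0.25 g of trisodium citrate dihydrate and 0.12 g of disodium hydrogen citrate sesquihydrate. Vortex, centrifuge, clean up with PSA and magnesium sulfate, and concentrate twentyfold into methanol. Recovery may still be incomplete.

Next, run your tea with and without water, holding acetonitrile, salts and shaking constant. Spike some blanks before extraction and others in the final extract. If water lowers the before-to-after ratio of raw areas, it adds preparation loss. If it shrinks the final-extract spikes, it adds ion suppression.

Put naturally contaminated tea through both versions too, since spikes cannot show release from plant tissue. Leave water out unless that comparison supports adding it.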